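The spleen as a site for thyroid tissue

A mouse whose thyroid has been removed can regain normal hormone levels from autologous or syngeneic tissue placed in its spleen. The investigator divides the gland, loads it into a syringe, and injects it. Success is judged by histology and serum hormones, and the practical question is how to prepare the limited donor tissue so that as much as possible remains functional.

The decisive feature of this site is that it restores graft perfusion in about two days. Mincing to 0.2 mm to aid oxygen diffusion therefore probably gains little, and such fragments tend to be lost within a month. Pieces of 0.5–0.7 mm generally keep their follicles. A plausible, unproven explanation is that cutting damages a surface layer, which makes up most of a tiny fragment.

The working rule is to use the largest pieces the organ safely holds. Divide each lobe roughly into thirds, trim to 0.7 mm, and suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. Deliver this through a 20G needle. Although the bore is only about 0.6 mm, thyroid is pliable enough to pass. Bigger pieces risk hemorrhage, and if pilot animals bleed, 0.5 mm pieces through 23G are the alternative.

These dimensions are practical limits supported by modest evidence, and they should not be assumed to suit muscle or subcutaneous sites. Because laboratories report differing outcomes, verify intact follicles in serial sections at four weeks before adopting the procedure routinely.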